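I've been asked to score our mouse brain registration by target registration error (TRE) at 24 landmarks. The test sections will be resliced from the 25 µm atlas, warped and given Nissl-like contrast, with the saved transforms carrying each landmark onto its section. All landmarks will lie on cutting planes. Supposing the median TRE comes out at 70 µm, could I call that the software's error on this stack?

I'd be crediting a whole distance to one source. Any total overstates the thing it's named after if something else feeds into it, so what else could feed this one?

Normally it would be the expert who finds the landmarks on the sections. Her misplacements enter TRE, can be several times the software's, and escape repeat marking when they're consistent. Separating the two takes a simulated stack with known transforms.

But that requires somebody to pick the points, and here nobody does. Each section position is calculated from the very transform that made the image. Whatever distance remains after registration belongs to the software.

So yes, I could. I'll compute TRE as usual and, if it comes to 70 µm, report that as the median algorithm error on this simulated stack.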